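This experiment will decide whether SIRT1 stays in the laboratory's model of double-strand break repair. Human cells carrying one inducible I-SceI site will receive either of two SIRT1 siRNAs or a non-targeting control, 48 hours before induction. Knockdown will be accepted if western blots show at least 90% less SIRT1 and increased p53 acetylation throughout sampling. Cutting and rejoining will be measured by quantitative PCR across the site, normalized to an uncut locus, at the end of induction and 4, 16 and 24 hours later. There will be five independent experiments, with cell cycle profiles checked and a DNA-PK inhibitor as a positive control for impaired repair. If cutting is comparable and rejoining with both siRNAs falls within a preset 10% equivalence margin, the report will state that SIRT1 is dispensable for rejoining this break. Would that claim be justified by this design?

A finding of no difference is only useful if the assay could have shown one. Here the DNA-PK inhibitor tests that, and the preset equivalence margin guards against mistaking noise for similarity. Comparable cutting and normalization to an uncut locus make the recovery of PCR signal interpretable, while several time points give a delay a chance to show. Two siRNAs and the cell cycle profiles make an accidental masking effect unlikely. I would believe that these cells rejoin the break at about the normal rate.

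But are they cells without SIRT1? The acceptance threshold allows a tenth of the protein to remain, which could be thousands of molecules per nucleus. SIRT1 is an enzyme, so each can act repeatedly, and there is only one induced site to attend to. Repair proteins also concentrate at damaged chromatin. The remaining SIRT1 could therefore gather at the break in a sufficient amount while a blot of the whole lysate looks nearly empty.

Increased p53 acetylation does not exclude this. It shows that SIRT1 has become limiting for one substrate spread through the nucleus, but a small local job could need far less activity. Nor does the second siRNA help, since both leave a remainder of fully functional enzyme.

If a few percent of normal SIRT1 were both necessary and enough, I would see successful knockdown, raised p53 acetylation, a working positive control and equivalent rejoining in all five experiments. I would see exactly the same if SIRT1 played no part. I cannot say which is true, and the laboratory could remove a real component from its model on evidence that does not distinguish them.

I am confident, then, that this design would not justify the word dispensable. I would report that depleting SIRT1 by at least 90% left rejoining within the 10% margin. Before dropping it from the model, I would repeat the assay in verified knockout cells that make no catalytically active SIRT1 fragment.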